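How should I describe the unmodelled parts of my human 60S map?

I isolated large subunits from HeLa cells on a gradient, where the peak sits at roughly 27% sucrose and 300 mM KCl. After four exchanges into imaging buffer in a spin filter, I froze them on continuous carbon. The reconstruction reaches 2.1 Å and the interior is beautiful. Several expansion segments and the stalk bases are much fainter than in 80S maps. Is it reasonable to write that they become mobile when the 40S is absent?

Best answer: Make another batch with sucrose present throughout before you write that. If your imaging buffer is sugar-free, those exchanges removed nearly all of it. Isolated subunits treated this way can clump or become disordered at the surface while the interior still refines superbly. A carbon support does not rule this out.

Start by adding five volumes of diluent to one volume of fresh pool, aiming for 12% sucrose and 90–100 mM KCl. Calculate each diluent concentration as (6 × target − pool)/5. For your fractions, use 9% sucrose and 60 mM KCl, with 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.

Spin-concentrate this directly to around 2 µM, skipping the washes and any desalting column. You can snap-freeze it here.

On grid day, mix one part stock with nine parts of 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. You now have 200 nM particles and 1.2% sucrose, which is compatible with high resolution. Should you need a different particle density, correct the sugar independently. Leave 4 µL on glow-discharged thin carbon for 40 seconds at 4 °C, then blot and plunge.

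Neither the optimum nor the protective mechanism is established, so inspect aggregation and contrast at slightly higher and lower concentrations too. Tomography, if available, lets you compare how thick the ice is, how deep the particles lie and whether they gather at hole edges.

Finally, mark the faint regions on your current map. If they lie on one side, suspect contact with an interface. Reconstruct both datasets from the same number of particles and low-pass filter both near 6 Å. Features that reappear without any 40S were probably lost in preparation. The L1 stalk and expansion segments do also move, so they will stay blurrier than the core.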